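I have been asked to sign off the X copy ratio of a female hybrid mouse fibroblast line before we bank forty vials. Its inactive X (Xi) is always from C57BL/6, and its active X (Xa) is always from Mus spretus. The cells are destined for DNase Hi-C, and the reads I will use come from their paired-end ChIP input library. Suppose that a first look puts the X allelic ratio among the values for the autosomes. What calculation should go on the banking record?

In these fibroblasts, whether allelic counts reflect X copy number depends on the kind of library. DNase Hi-C pairs that join two sites on one chromosome favor the Xi, so counting every pair overstates it by roughly 10–20%, even after genome-wide normalization. With that kind of library, I would count only pairs joining different chromosomes.

My reads, though, are ChIP input. They come from fragmented chromatin with no proximity ligation, and they lack that skew. The Hi-C planned for these cells has no bearing on this library. Selecting interchromosomal pairs here would throw away nearly all the useful data and leave me mostly with chimeras and mapping errors.

The ordinary coverage calculation will do.

1. I will keep primary alignments with mapping quality of at least 30 and remove duplicates, so that ambiguous placement and amplification do not distort the counts.
2. I will assign reads to a parent using strain variants, and total them by chromosome and allele.
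3. With B for C57BL/6 counts and S for spretus counts, I will calculate Xi/Xa = [B(X)/S(X)] / [B(genome)/S(genome)]. The denominator corrects for a general preference for one parent's reads.
4. I will inspect B/S for each autosome, because a gained or lost autosome can shift that baseline.

If the X sits among the autosomes as supposed, and the baseline is sound, the result indicates balanced Xi and Xa abundance. Two copies of each would give the same ratio as one of each, so a statement of absolute number would need a karyotype or X-paint FISH.

The record asks for the ratio. I will use all the filtered, allele-assigned input reads and enter the normalized value with no further correction.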